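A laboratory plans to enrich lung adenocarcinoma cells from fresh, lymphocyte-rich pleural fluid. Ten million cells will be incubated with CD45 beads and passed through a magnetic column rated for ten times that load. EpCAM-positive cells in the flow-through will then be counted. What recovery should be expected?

Overloading is unlikely at a tenth of capacity. The weaker point is that removal rests on a single marker, and markers often extend beyond the population for which they are known. The biosensor Nb37, for example, is used to report the signaling protein Gs, but also responds to Gq/11.

Here the unintended targets would be tumor cells. In blood, some carry CD45, possibly acquired from leukocyte vesicles. Incomplete recovery should therefore be suspected in pleural fluid, although its extent cannot be predicted.

Measure it with an undepleted aliquot. Mark leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 in one channel, using CD45 separately just to subdivide EpCAM-positive cells. Because tumor cells may also display CD3, CD14 or CD16, retain lineage-positive, EpCAM-positive events for imaging and, ideally, copy-number profiling. Compare the verified total with the flow-through count for equal input, and omit the beads if they remove an appreciable share.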